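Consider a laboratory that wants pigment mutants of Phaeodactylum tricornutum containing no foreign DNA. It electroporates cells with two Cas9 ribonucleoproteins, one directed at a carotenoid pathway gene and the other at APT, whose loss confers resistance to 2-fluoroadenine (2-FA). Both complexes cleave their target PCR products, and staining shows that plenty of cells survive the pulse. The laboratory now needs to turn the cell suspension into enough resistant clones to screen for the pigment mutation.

The key step is to include 5 µg/ml adenine in the selection agar. Biochemical reasoning suggests otherwise, because knockouts lack the enzyme that salvages adenine, they make their own purines, and adenine might protect unedited cells from the drug. This dose even harms wild-type cells. In practice, however, it substantially increases the recovery of freshly edited cells, and selection remains effective. The mechanism is unknown.

1. Rest the cells without selection so that existing APT protein can decline. Two days is a reasonable starting point.
2. Pour half-salinity L1 agar containing 10 µM 2-FA (1.53 mg/L) and 5 mg/L adenine (37 µM, as free base).
3. Spread the entire transformation, using several densities until you know which gives separate colonies without background growth.
4. In experiments that also select a co-delivered episome on separate antibiotic plates without 2-FA, lower the adenine on those plates. Many of those transformants retain APT, and 1 µg/ml is a workable compromise.
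5. Incubate for at least two weeks, then restreak the colonies.
6. Genotype both APT alleles. Resistance indicates only loss of APT function, so verify the pigment mutation, or any intended insertion, separately.

The evidence for the size of the benefit is thin, and neither the dose nor the resting time is an established optimum. On the first attempt, therefore, divide one transformation equally between 2-FA plates with and without adenine. Spread a guide-free control on both media, where it should give no growth. Assess general viability on plain agar, because adenine inhibits unedited cells. For each selective medium, calculate:

Yield = (number of colonies × fraction confirmed as edited) ÷ number of cells plated.

Judge the medium by this yield, since a wild-type toxicity test cannot show how well knockouts recover. Keep adenine out of routine wild-type cultures, and do not assume that the benefit extends to other species or markers.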